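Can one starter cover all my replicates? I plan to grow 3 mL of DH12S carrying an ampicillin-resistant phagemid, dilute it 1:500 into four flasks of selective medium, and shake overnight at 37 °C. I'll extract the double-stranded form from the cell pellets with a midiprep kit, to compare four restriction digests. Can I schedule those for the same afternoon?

Best answer. You're expanding a few cells and expecting their descendants to make the product, which can fail when the activity doesn't persist through divisions. In ssDNA preps from DH12S infected with M13KO7, yield can follow the number of cells first infected, and dilution can abolish it. The cause is unproven and labs' results vary, so anyone making ssDNA should check diluted against undiluted cultures.

That problem needs production to depend on a helper infection, and yours doesn't. The double-stranded phagemid replicates from its plasmid origin and is maintained by selection, so more cells mean more DNA. Use the one starter for all four flasks, include any nuclease-removal wash your kit recommends because DH12S is endA+, measure the preps as usual, and book the digests for that afternoon.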